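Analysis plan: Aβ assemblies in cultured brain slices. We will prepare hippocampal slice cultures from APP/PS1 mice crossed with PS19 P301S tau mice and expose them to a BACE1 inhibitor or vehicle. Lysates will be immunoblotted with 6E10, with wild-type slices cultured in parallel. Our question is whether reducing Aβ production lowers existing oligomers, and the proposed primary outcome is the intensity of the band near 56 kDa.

The conventional analysis would count all signal absent from wild-type as APP-derived, which overlooks the tau transgene. Brain lysate with mutant human tau but no human APP can yield a roughly 55 kDa 6E10 band, possibly by cross-reaction. Such signal could make an effective inhibitor appear inactive. Evidence is sparse and does not extend to cultures, so we will check directly.

Slices from PS19-only littermates will be cultured, treated and extracted identically, then run alongside APP/PS1-only slices, wild-type slices and synthetic Aβ. Replicate membranes will receive secondary antibody alone or a total human tau antibody. We will accept a negative PS19 lane only if it holds at least as much tau as the experimental lanes.

If that lane shows a primary-dependent band comigrating with tau, the corresponding experimental band will be withdrawn as an outcome pending identification. We will not subtract control intensity, since tau abundance may differ. Reinstatement will require persistence after tau immunodepletion, relative to mock depletion, and recovery with Aβ40 or Aβ42 end-specific antibodies.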